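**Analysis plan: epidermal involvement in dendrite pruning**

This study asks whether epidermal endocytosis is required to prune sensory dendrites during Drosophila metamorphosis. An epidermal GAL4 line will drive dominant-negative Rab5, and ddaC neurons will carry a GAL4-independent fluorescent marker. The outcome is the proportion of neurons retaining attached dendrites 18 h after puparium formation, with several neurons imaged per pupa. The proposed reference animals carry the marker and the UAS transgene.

The GAL4 chromosome is present only in the experimental group, so its effects cannot be separated from those of Rab5 inhibition. A driver stock can stall remodelling by itself, potentially explaining most of an apparent requirement. Whether this driver does so is unknown.

The first round will therefore contain driver-only, UAS-only and driver-plus-UAS pupae, all carrying the marker. They will be reared together, checked against developmental landmarks and scored blind. Work on other tissues will be deferred if capacity is short.

The primary estimate will be:

Excess retention = experimental proportion − max(driver-only proportion, UAS-only proportion).

We will report all three proportions and obtain a 95% confidence interval by resampling pupae within each genotype. The estimate will not be interpreted as the share of pruning done by the epidermis.

A high driver-only baseline will trigger backcrossing or replacement of the driver, because a larger sample cannot restore the lost measurement range. A second epidermal driver will be screened alone early and used for confirmation if its baseline is low.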